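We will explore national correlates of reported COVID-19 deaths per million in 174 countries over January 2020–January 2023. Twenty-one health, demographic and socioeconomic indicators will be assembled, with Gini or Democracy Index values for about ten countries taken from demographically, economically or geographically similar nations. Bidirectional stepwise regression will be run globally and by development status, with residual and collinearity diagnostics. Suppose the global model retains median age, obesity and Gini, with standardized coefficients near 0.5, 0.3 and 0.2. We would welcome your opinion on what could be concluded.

My first thought is whether the borrowed values could distort the coefficients. They affect about 6% of countries on at most two indicators, and similar nations should give roughly sensible figures. Reversing a coefficient of 0.2 would require large, systematically placed errors in influential countries. Slight weakening seems much likelier, and refitting without those countries would check it, especially in the smaller subgroups.

I give more weight to death reporting. Countries with older populations generally tested and registered deaths more completely, and undercounting elsewhere could be severalfold. That could inflate the age and obesity coefficients appreciably, although it leaves them valid as correlates of reported mortality, which is the stated aim.

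I also expect stepwise selection among twenty-one correlated indicators to overstate weaker effects and choose somewhat arbitrarily between proxies. An age coefficient of 0.5 should survive that, while Gini is more vulnerable.

I would conclude that countries with older populations, more obesity and greater inequality reported more COVID-19 deaths per million, each association adjusted for the other two, with age strongest and Gini most tentative. These are exploratory national associations that do not establish causation or individual risk, and extending them to true mortality would require a comparison with excess deaths.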